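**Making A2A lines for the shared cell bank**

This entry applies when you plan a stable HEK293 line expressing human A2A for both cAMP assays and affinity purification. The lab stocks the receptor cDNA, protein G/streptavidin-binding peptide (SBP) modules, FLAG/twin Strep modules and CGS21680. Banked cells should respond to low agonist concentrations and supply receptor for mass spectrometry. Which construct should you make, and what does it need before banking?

1. **Fuse the tag to the N-terminus.** In stable HEK293 lines, putting protein G/SBP on the long tail raises the CGS21680 concentration needed for half-maximal cAMP about 20- to 30-fold relative to the N-terminal position.

2. **Assemble two protein G domains, a TEV site, SBP and full-length A2A, in that order.** Omit any added signal peptide, as it is unnecessary. N-terminal FLAG/twin Strep is also approved, because it too gives potent responses and supports two-step purification.

3. **Never approve a line on antagonist binding and one saturating dose alone.** The tail fusion binds tightly and achieves a comparable maximum, so it would pass both.

4. **For any other tag or receptor, record full agonist curves alongside untagged receptor.** The A2A effect may or may not carry over. Match surface expression, because receptor number alters potency, and reject a rightward shift larger than the scatter among repeats and clones.

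5. **Expand the N-terminal line well beyond assay needs.** Purification recovery is low, so bank enough vials to start large cultures.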